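After a few days of cold, mouse brown fat holds a growing population of dendritic cells bearing F4/80, the customary macrophage marker. They probably account for most of the dividing marked cells, making macrophages look more proliferative than they are.

Stool DNA in short bowel syndrome poses a similar problem. Several bile acid conversion genes appear even where conversion is nearly absent, probably because other bacteria carry similar sequences. The mechanisms differ, but each signature admits outsiders when conditions change.

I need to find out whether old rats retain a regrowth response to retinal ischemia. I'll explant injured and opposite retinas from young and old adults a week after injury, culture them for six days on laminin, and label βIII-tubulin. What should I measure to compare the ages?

I would also be trusting one signature across an altered state, where newcomers that share it can swell the total. Tubulin is my F4/80 or gene match, and axons are my macrophages or converters. An old retina could seem responsive purely through other labeled cells.

Those cells are Müller glia and astrocytes. More leave the explant after ischemia, and some express βIII-tubulin, so area can increase while axon growth stays flat. I don't know how age affects that. I'll co-stain every group for the glial marker GFAP and count, blind, only tubulin-positive, GFAP-negative fibers crossing a line 200 µm out. After averaging five to eight explants per retina, I'll compare the between-eye differences across ages.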